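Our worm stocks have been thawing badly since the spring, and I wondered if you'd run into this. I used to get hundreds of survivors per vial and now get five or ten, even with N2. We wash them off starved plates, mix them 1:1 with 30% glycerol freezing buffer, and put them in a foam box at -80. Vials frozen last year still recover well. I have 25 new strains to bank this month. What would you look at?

I'd remake the freezing buffer first. Last year's vials recovering well largely clears your storage and thawing, and a bad batch would explain a sudden drop across strains. Use 30% glycerol by volume in S buffer, weighing the glycerol (about 38 g per 100 ml final) because it pipettes badly, and mix thoroughly with the worms.

The next suspect is the stage of the animals. Freshly starved L1s and L2s survive best, while adults and long-starved worms do poorly. Harvest within about a day of the food clearing, and check that the plates are covered in tiny larvae.

Third, ask whether the box or its position changed in spring. You want cooling of roughly 1°C per minute, so use a thick-walled, closed box that starts at room temperature, or a cell-freezing container.

To separate these, split one freshly starved N2 harvest between old and new buffer, each in your box and a borrowed freezing container. Thaw after two or three days and count survivors the next morning. If all four do well, blame harvest timing. If none does, borrow a working lab's reagents or try a trehalose and DMSO protocol.

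Meanwhile, keep the 25 strains on sealed plates at 15°C. Then freeze four or five vials each, and test-thaw one before discarding any plates.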